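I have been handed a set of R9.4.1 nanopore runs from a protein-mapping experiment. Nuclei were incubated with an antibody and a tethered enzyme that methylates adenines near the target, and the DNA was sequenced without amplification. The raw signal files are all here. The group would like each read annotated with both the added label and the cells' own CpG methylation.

Megalodon's all-context model tempts me because it outputs both marks, but neighbouring 6mA badly degrades its CpG calls. I would be least accurate exactly where the protein sat. Hidden Markov model callers tolerate that disturbance even without modelling 6mA, so I'll take CpGs from Nanopolish. Log-likelihood ratios of at least 1.5 will count as methylated, those of −1.5 or lower as unmethylated, and I'll discard the rest. The adenine label gets its own pass through nanoHiMe in roughly 50-bp windows. Then I'll match the outputs by read and coordinate.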